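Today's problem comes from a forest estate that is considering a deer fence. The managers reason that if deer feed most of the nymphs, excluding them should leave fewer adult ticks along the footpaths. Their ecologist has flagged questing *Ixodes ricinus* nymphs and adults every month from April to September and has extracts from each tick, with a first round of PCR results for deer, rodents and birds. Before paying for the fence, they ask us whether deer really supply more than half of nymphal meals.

The usual approach counts every host found in an adult as its nymphal host, and that fails because larval host DNA can survive two molts inside midgut cells. It may turn up about as often as nymphal host DNA. Since assays often miss meals, even a lone detection can be the older one.

So begin by labeling every adult detection "larval or nymphal meal, stage unresolved." Neither a strong signal nor your expectation that nymphs prefer deer can settle the stage.

Next, run each extract in triplicate, because an aliquot can miss scarce template. Keep both hosts in a mixed adult if negative controls are clean and cross-reaction is excluded. Investigate more than two hosts in an adult, or more than one in a nymph, for contamination or interrupted feeding.

Now calculate shares of detected meals, separately for nymphs and adults. Count each host once per tick and divide its detections by all host detections. Do not correct for blood DNA content. Compare detection rates and shares across months, remembering that signals fade after molting at rates that can differ by host.

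Here is the step that decides the fence. Call the deer share in adults A. Call the share in questing nymphs L, which reflects their only meal, the larval one. If a fraction f of adult detections is larval, the nymphal share is approximately (A − fL)/(1 − f), assuming comparable cohorts and detectability. Vary f widely, dropping values that give any host a negative share.

Suppose A is 0.4 and L is 0.2. Deer get 0.4 when f is zero, but 0.6 when f is one half. The answer flips, so you would need independent evidence, such as nymphs collected from animals.

Evidence on carryover is thin and laboratories disagree. Check your own assay on adults reared on different hosts at each stage, but never treat that result as a field correction factor.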